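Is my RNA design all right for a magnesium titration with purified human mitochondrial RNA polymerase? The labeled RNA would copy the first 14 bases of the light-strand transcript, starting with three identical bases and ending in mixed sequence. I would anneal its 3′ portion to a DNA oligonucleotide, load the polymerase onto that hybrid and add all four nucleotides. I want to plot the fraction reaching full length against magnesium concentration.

Yes, your design is fine. Those three identical bases affect primer choice when the human machinery initiates at the light-strand promoter. There, with only one nucleotide supplied, a two-base primer slips or makes a dead end, while the trimer matching +1 to +3 works efficiently.

Your polymerase is loaded onto a preassembled RNA:DNA scaffold, with the growing end already well past the repeat, so initiation never takes place. Keep your 14-base RNA, run the magnesium series as planned and divide full-length counts by total lane counts.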